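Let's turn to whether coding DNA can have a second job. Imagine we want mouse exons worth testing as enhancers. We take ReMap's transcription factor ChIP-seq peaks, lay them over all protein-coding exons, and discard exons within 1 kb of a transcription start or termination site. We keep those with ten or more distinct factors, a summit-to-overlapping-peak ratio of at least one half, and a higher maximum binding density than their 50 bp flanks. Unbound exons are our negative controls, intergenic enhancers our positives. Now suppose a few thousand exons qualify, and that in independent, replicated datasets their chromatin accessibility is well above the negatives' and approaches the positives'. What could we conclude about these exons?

The detail to notice is where the summits fall. ChIP-seq fragments are a few hundred base pairs long, often longer than an exon, so a factor bound in a neighbouring intron can bring the exon down with it. Had we only counted overlapping peaks, we might have collected many such bystanders.

Could that explain our set? Signal spreading from a neighbouring site would have its summit outside the exon, and binding density would rise towards that flank. We required the opposite: summits within the exon for at least half the overlapping peaks, and a maximum above that of the flanks. Any one summit may be misplaced by some tens of bases, but it is unlikely that errors across many factors would routinely converge on the exon. We have also removed exons near promoters, the richest source of such spillover. A few borderline cases may survive, but hardly enough to account for thousands.

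We might also imagine an exon being crosslinked to a distant bound element through a chromatin loop. Contact alone, however, gives us little reason to expect the exon's own nucleosomes to be displaced. Our exons are nearly as accessible as intergenic enhancers, in replicated measurements that involve no immunoprecipitation and played no part in the selection. That is what we would expect if factors really occupy them.

We can therefore conclude that we have a few thousand coding exons with concentrated transcription factor binding and enhancer-like open chromatin, and that they are good candidate enhancers, which is what we set out to find. Whether a given exon raises transcription, and of which gene, is the question for the next experiment. We can go on to clone a selection into reporter constructs alongside unbound exons, then make synonymous changes in the binding motifs of the active ones to test their second job while preserving the protein sequence.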